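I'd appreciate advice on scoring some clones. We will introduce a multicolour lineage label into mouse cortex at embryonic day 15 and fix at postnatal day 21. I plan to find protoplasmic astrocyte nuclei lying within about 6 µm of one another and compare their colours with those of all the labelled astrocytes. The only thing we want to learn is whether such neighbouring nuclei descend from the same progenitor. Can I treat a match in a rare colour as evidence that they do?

Yes, you can. Close pairs cause trouble when they are counted as recent divisions, because they remain common in this tissue at day 21, well after proliferation has declined. Your question concerns ancestry alone. A rare inherited label is evidence of a common progenitor however long ago the division took place, so ordinary clonal scoring is the right approach.

1. Image with consistent settings, and classify colour combinations by the same rules throughout. Avoid saturating a channel, since that can make different combinations look alike.
2. Work out how frequent each combination is among all labelled astrocytes. A workable definition of rare is under 2%. Common colours are weak evidence, because unrelated progenitors can easily acquire the same one.
3. Locate your neighbouring nuclei using three-dimensional distances, and state the 6 µm cutoff. Nuclei that overlap in a projection may be far apart in the stack.
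4. Read the colour of each nucleus separately, taking care that signal from one does not spill into the measurement of the other.
5. Score a pair as related when both nuclei carry the same rare combination. The usual working distance limit for assigning sisters is 600 µm, which your pairs meet comfortably. Score clearly different combinations as unmatched, and set aside matches in common colours as uninformative.
6. For each animal, report how many pairs fall into each category, along with the colour frequencies. This lets readers judge how often a match could occur by chance.

Write the result in terms of nuclei, as you did in your message. Their shared descent holds whether they occupy one cell or two. You do not need EdU injections or Ki67 staining to answer this question, so go ahead with the day 21 collection and report rare-colour matches as evidence of common ancestry.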